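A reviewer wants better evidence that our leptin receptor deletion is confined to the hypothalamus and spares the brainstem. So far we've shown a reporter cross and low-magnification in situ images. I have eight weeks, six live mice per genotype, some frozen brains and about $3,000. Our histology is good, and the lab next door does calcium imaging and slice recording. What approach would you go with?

I'd use leptin-induced pSTAT3 immunostaining, backed by PCR for the deleted allele in your frozen brains. The staining shows receptor function cell by cell and plays to your histology, while the PCR tests the actual locus, which a reporter can't do.

Give four mice per genotype leptin at 3 to 5 mg/kg intraperitoneally and two saline, after an overnight fast, and perfuse 45 minutes later. Cut 30 µm sections through the hypothalamus and brainstem, including the nucleus of the solitary tract, parabrachial nucleus and dorsal raphe. Use a rabbit monoclonal against phospho-Tyr705 STAT3. Pretreatment matters, and a usual sequence is 1% NaOH with 1% hydrogen peroxide for 20 minutes, then 0.3% glycine and 0.03% SDS for 10 minutes each. Work this out on spare leptin-treated wild types before committing your cohort.

Process the genotypes together, count positive nuclei blind at matched levels, and show high-magnification images with values per mouse and confidence intervals. You want a lost response in the targeted hypothalamus and a preserved one in the same animals' brainstem. Counting matters because deletion in a substantial subset of cells can look normal at low power, especially with a chromogenic in situ. Count any brainstem nucleus with reporter labeling separately, even if its in situ looks normal. Hidden deletion is much less likely where the reporter is blank. If the mutants are obese, leptin resistance could reduce the signal without any deletion, so use the youngest animals you have.

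From the frozen brains, punch hypothalamus, dorsal vagal complex and cortex with separate clean tools. Run deletion-specific PCR with a dilution series of hypothalamic DNA in control DNA to establish your detection limit. Both experiments should cost about $1,500 and take five or six weeks.

If the staining is ambiguous, spend the remainder on BaseScope against the floxed exon, but get a quote now because custom probes can take weeks. I'd skip calcium imaging and slice recording, since they sample few cells and leptin responses are variable and can be indirect.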